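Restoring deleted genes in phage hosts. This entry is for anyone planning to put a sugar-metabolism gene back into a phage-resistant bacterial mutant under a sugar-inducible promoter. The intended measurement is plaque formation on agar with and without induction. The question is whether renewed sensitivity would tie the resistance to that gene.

1. Give the inducer to the mutant carrying empty vector, and plate it uninduced too. In *Erwinia amylovora* CFBP1430 lacking *pgm*, 0.2% arabinose on LB restores infection by some phages without the gene. Your strain may or may not share this, but if so, induction would mimic complementation.
2. Use your actual phages, medium and dose, because rescue depends on the assay.
3. Compare the induced empty-vector and complemented lawns, crediting only extra titer, since both received sugar.
4. If both are rescued equally, the comparison settles nothing, so first try a native promoter or non-sugar inducer.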